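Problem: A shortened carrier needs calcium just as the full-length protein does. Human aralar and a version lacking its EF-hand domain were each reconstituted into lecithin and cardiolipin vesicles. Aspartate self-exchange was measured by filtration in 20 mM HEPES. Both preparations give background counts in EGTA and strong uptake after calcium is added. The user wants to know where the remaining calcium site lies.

Likely cause: There may be no second site. Cardiolipin relies on cations to offset its charge, and chelation in nearly salt-free buffer can leave vesicles unable to support uptake. A similar response without the EF-hands shows that the effect does not come from that domain.

Remedy: Remake both preparations with 5 mM EGTA and about 3 mM MgCl₂. Add magnesium to gel-filtration and filter-wash buffers, and leave out EDTA. Assay with about 1.5 mM free magnesium on each side of the comparison. With 5 mM EGTA, start from roughly 2 mM MgCl₂ for the calcium-free tubes, and use 1.5 mM MgCl₂ plus 6 mM CaCl₂ for the others. Bring both to pH 7.4. If the shortened carrier remains inactive without calcium, raise magnesium until uptake plateaus, then match that free concentration.

Interpretation: Compare initial rates per mole of incorporated protein. Regulation requires a full-length response that is absent from both the deletion and a folded calcium-site alanine mutant. Vesicle destabilisation is inferred from transport controls on a related carrier, so use a dye-leakage assay to confirm it.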